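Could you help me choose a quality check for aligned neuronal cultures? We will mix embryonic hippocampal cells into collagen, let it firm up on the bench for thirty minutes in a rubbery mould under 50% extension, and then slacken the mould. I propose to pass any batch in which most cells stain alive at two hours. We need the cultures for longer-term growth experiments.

Neurons that stain alive at two hours can still be lost by day 3, and with your timing most will be. Change the casting first. Slacken the mould at around five minutes, as soon as short fibrils exist, which gives you alignment with surviving cells. Follow that with 30 minutes at 37 °C, then medium. Alongside, prepare an unstretched reference with just five minutes on the bench, since a long wait there too could mask the deaths. Pass batches only after comparing the two on day 3, by live/dead stain and metabolic assay.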